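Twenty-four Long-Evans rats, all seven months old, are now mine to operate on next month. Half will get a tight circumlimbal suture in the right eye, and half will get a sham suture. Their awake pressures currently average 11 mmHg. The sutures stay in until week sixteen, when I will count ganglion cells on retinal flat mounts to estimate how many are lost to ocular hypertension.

The usual sham sits flush with the globe and lets forceps through, but that fit can itself cause lasting hypertension. Pressure looks fine after surgery, then reaches 20 mmHg or more by weeks three to five. That could affect around half my controls, lowering their counts and hiding part of the loss. Being seven months old will not spare them, because the rise does not require eye growth.

So each sham must be slack enough to arch visibly above the conjunctiva between anchors. I will look again once the knot is locked and replace any flush loop. Nobody has defined how much slack is enough, which means delaying the main surgeries until photographed pilot eyes have held normal pressure for at least five weeks.

I will measure all rats awake every Tuesday at nine through week sixteen. Given our baseline, I will accept shams with at least 80% of readings below 20 mmHg, review each curve for drift, and list those dropped. I will request four extra shams, though the failure rate is poorly known.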